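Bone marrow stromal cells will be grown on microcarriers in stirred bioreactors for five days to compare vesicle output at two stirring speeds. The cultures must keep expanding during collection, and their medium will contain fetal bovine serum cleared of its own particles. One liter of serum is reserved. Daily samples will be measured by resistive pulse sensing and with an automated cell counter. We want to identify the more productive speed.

Both arms need serum that still supports expansion. We will not clear it through a 100 kDa cartridge, since such membranes withhold most protein and much growth factor activity. Growth could then lag at both speeds, even with 10% serum, while the counter reported healthy viability.

1. We will combine the liter with 250 mL of sterile 50% w/v polyethylene glycol (PEG) 6000 and chill it overnight at 4°C. This should remove particles comparably while sparing around fourfold more protein.
2. Following centrifugation at 1,500 × g for 30 minutes, we will sterile-filter the supernatant and dose the medium at 5%.
3. Because evidence from other cultures may not transfer to microcarriers, a five-day pilot will compare cell numbers against 4% untreated serum, the equivalent dose. Production will start only if growth is similar.
4. Each speed will have a cell-free run, whose particle count will be subtracted before outputs are compared.

If residual PEG is unacceptable downstream, we will ultracentrifuge serum diluted to 25% at 120,000 × g for 18 hours and accept more bovine background.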